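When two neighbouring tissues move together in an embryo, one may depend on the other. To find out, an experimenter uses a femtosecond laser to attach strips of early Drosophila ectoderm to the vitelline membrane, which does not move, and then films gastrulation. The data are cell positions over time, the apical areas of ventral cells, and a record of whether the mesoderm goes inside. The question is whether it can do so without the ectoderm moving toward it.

Begin with what produces a stationary track. A cell stays still either because it is held or because little is pulling it. Lateral ectoderm hardly moves during early furrowing. Its ventral journey of roughly 35 μm starts some six minutes after ventral apices have shrunk by 20%. Early stillness therefore cannot establish a lasting bond.

Next consider what produces the bond. The laser acts in a small focal volume, presumably fusing tissue to membrane. A focus at their interface reaches both, and the attachment lasts through invagination. A focus in the apical cytoplasm, although a natural target, is poorly placed to join them. At just 2–5 μm below the surface, the attachment resists, then fails, and movement returns toward normal.

It follows that internalization can have two origins: the mesoderm managed without lateral movement, or the ectoderm came free. Separating them requires these steps.

1. **Put the focus at the interface**, as near the membrane as possible. Because the egg curves, refocus as you build each row along the anterior–posterior axis.
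2. Deliver 40 ms exposures from a 1,030 nm, 50 MHz femtosecond source, with about 200 mW at the filled back aperture of a 1.1 NA water objective.
3. Record the entire invagination period and draw a kymograph across every row.
4. Define release, separately for each side, as the time when ventral movement resumes.
5. Set the row's velocity to zero only before that time. Afterwards, drop the constraint or stop analysing, since even one free side can allow late invagination.
6. If you get unwanted releases, correct the depth before anything else.

The depth rule comes from practical experience, and this reasoning supplies neither a failure rate nor a holding time. Tissue can also tear from a treated site. Confirm attachment in each embryo, and recalibrate for different optics, stages or species.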